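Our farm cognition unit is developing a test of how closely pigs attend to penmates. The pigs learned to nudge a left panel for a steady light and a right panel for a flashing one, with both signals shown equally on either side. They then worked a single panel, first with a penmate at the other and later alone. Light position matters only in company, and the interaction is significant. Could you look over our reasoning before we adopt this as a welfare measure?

Adopting it now could credit the penmate with a difference created by your scoring. These pigs learned which panel to nudge, but never when to stand still. A lone pig that shoves its panel at every light earns exactly half marks wherever the light appears. Its position effect is pinned at zero, and that can be enough to drive your interaction.

Go back to the records and calculate, pig by pig in each condition, the proportion of its own signals answered and the proportion of the other signals answered. A wide gap in favour of its own means that the baseline is usable.

If nearly everything gets a nudge, teach a go/no-go rule using a central lamp. Block mistakes initially, then allow them, and feed for correct restraint as well as correct nudging. Build from a one-second hold to the whole trial. Afterwards, repeat both conditions while monitoring those two proportions.

A position effect in solitary pigs would mean that the effect alone cannot indicate social attention. Primate findings on this are limited and inconsistent across laboratories, so try it in your herd before adopting the measure.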